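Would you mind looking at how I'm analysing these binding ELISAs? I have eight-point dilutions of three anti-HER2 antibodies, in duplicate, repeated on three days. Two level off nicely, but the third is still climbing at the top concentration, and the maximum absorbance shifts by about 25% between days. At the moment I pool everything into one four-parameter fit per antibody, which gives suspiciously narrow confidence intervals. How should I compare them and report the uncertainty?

Fit each antibody separately for each day, then compare them using the three days as your replicates. Your intervals are too narrow because pooling treats 48 wells as independent when you have three independent experiments.

1. Fit four-parameter curves against log concentration, letting the top vary by day. A 25% shift is common with differences in development time and need not move the EC50. Sharing the bottom within a plate can steady the fits.

2. For the two that plateau, average the three log EC50s and calculate the 95% interval as the mean plus or minus 4.30 times the standard error. Back-transform to get a geometric mean and interval.

3. Compare those two by taking the difference in log EC50 within each day and calculating the interval the same way. Back-transformed, this gives a fold difference with shared day effects cancelled. It is equivalent to a paired t test, and an interval spanning one does not establish equivalence.

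4. Don't quote a free-fit EC50 for the third, because its plateau is undetermined. Report it as not reaching saturation at the highest concentration tested. You could constrain its top to match the others that day, but label the result as conditional, since different epitopes or secondary recognition can change the maximum. Alternatively, compare the concentrations needed to reach a fixed signal, such as 25% of that day's reference plateau.

5. Show each day's curves and EC50s. For a combined figure, normalise to one reference antibody's fitted top on each plate, never to each antibody's own highest reading.

If you need a proper EC50 for the third, repeat with a 10 to 30-fold higher starting concentration and twelve threefold dilutions, keeping all three antibodies on each plate. Include uncoated, blocked wells, as the continued climb could be nonspecific binding.

Describe the results as apparent binding potencies, since coating density and avidity affect EC50. For affinities, use SPR or BLI with monomeric HER2.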